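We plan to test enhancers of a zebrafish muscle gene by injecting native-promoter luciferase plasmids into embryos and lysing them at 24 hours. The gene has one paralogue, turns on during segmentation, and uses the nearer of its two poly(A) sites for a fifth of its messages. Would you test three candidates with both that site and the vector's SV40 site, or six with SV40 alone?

The wider screen relies on a substitute part that probably outperforms the original. Wherever a substitute brings a process close to 100%, whatever normally improves that process will seem to do nothing. With SV40 ending your transcripts, candidates that assist cleavage would be thrown out along with the duds.

Certain human enhancers behave this way, increasing mature mRNA at a weak proximal site without adding transcription. The evidence is narrow and may not extend to fish, but I would test three properly.

Swap SV40 out completely for about 100 bp around the nearer site, and run both endings with and without each candidate. A processing effect should give a greater gain with the native site, together with reduced read-through. For any such candidate, disrupt the genomic copy and measure isoform proportions as well as total message.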